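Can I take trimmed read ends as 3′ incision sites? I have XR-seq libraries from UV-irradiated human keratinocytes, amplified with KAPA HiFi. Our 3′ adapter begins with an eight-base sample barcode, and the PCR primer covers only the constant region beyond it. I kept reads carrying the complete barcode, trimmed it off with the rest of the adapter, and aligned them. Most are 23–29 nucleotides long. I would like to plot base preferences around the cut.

Yes, you can use those ends as they are.

The time to worry is when the PCR primer anneals right up to the start of the 3′ adapter. KAPA HiFi can then amplify a fragment that never received an adapter, by priming on insert bases that resemble that start. Trimming removes those bases, so the cut seems too close to the lesion and an adapter-like motif appears just downstream. In such libraries, you check the three flanking genomic bases by read length and, if adapter matches are enriched, drop the matching reads.

Your barcode, however, lies between the insert and the primer site. The primer cannot supply it, so it gets there by ligation, and you required it in every read. Dropping reads because of their flanks would only cost you real cuts.

Place each incision just after the last aligned base in the read's own direction, remembering that this is the low-coordinate end for minus-strand reads. Extract a reference window around it, reverse-complement where needed, and compare base frequencies with background sites at similar distances from dipyrimidines.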